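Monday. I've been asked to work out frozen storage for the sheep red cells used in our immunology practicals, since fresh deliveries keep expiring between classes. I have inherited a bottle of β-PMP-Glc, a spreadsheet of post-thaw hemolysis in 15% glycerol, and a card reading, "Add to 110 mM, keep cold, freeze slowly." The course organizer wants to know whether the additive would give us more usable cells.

I need to question "keep cold" first. Human red cells benefit from this dose after 5–10 minutes at room temperature, but with an icy wait or none, expect survival 10–20 points worse than without it. If I follow the card, I could blame the compound for a handling problem.

Those expectations have a slim basis, and sheep cells may differ, so I'll find their window myself. My grid will cross two temperatures, room and ice, with waits of 0, 5, 10 and 30 minutes. Every square gets a glycerol-only twin, and I'll start the longest waits first. Ten warm minutes is my opening guess.

Could I stretch the bottle by using 55 mM? I can't assume so, since half a dose can be worse than none. I'll test below and above 110 mM directly.

I'll thaw at 37°C and score percent intact as 100 × [1 − (1 − packed cell fraction) × free hemoglobin / total hemoglobin]. After checking methemoglobin, I'll repeat the best condition at classroom volume before rewriting the card.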